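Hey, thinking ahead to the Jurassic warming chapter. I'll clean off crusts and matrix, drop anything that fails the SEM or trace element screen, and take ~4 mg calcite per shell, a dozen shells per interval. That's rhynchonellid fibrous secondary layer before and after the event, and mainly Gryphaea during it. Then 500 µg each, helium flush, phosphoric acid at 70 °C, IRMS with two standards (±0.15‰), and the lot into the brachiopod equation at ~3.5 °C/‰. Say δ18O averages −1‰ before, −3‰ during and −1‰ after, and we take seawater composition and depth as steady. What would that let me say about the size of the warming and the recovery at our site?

What catches my eye is that the animal changes just when the temperature does, so any offset between Gryphaea and rhynchonellids goes straight into the excursion. The brachiopod equation relies on low-magnesium calcite grown close to isotopic equilibrium with seawater. Does Gryphaea supply that? Its dense foliated shell is low-magnesium calcite, and oysters generally precipitate near oxygen isotope equilibrium, as does the brachiopod fibrous layer. Both also have the same acid fractionation at 70 °C. I'd expect a residual offset of roughly a few tenths of a per mil, worth about 1 °C. Explaining away the event would take a full 2‰, which is implausible for these materials.

I also wonder whether the two record the same part of the year. Oysters can grow seasonally, and a small sample could favour summer increments. But powder spanning several increments, averaged over a dozen shells, suppresses chance seasonal sampling. A consistent growth bias could survive that averaging, though mimicking the whole shift would need a very large seasonal range at the seabed and almost exclusively summer growth. I'd expect it to adjust the magnitude only modestly. Any beds containing both groups would let me check the combined offset directly.

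With seawater composition and depth held steady, I'd say that local bottom water warmed by about 7 °C, from 2‰ multiplied by 3.5 °C per per mil, and then returned to approximately its earlier temperature. I'd allow roughly 1 to 2 °C either way for taxon effects and the choice of calibration slope, with the ±0.15‰ analytical error contributing little to the means. The recovery is particularly secure because it compares rhynchonellids with rhynchonellids. These are interval averages, so the peak could have been warmer, and the speed of recovery would need finer sampling and an age model.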